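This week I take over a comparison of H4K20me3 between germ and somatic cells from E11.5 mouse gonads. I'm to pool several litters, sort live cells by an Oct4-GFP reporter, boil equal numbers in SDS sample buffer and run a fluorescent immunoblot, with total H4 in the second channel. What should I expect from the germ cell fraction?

Unequal loading is covered, since I'll normalise each lane to its own H4.

I am still comparing antibody signals across cell types, which can go wrong if preparation makes the target less detectable in one of them. In routinely fixed sections, these very germ cells can look falsely negative beside normal neighbours, and need post-fixation and confirmation in spreads. Epitope availability is the suspected cause.

Whatever its mechanism, though, that artefact arises in staining fixed nuclei. My cells will never meet fixative, and boiling in SDS will dismantle the chromatin of both populations alike before the antibody arrives.

I expect a weaker germ cell band, given that the mark is reduced but present at this stage, though the blot reports total and not specifically pericentric H4K20me3. I'll run it as usual, keep both channels in their linear range, and take the normalised difference at face value.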